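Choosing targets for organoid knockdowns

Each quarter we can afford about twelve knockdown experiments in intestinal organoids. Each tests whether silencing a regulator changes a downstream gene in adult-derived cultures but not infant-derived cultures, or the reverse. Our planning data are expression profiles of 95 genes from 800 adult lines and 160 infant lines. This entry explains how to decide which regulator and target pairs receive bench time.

A good selection depends on correctly ranking age-specific causal edges. Do not pick from the mismatches between two single graphs, because the adult collection detects weak common edges that the infant collection overlooks.

1. Fit networks to many bootstrap draws of 160 infant lines, sampled with replacement. Record each edge's selection rate as Infant. Rates distinguish stable edges from accidents of one fit.

2. Nominate adult-specific pairs by AdultFull − Infant, where AdultFull comes from bootstrap draws of 800. Keep the full size, because reducing it ordinarily buries enough real targets to outweigh the false leads avoided.

3. Nominate infant-specific pairs by Infant − AdultMatched, where AdultMatched comes from repeated draws of 160 adult lines without replacement. This tends to lower the adult term at no cost to infant sensitivity, preserving or raising AUROC. The switch between steps 2 and 3 is the heart of the procedure.

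4. Also calculate Infant − AdultFull. With only twelve experiments, precision matters, and matching is not consistently better on that measure.

5. Run the pipeline on synthetic network pairs at 800 and 160 observations, with realistic densities, effects and distributions. Compare AUROC and precision-recall area for both age groups, for unoriented and oriented edges. Orientation deserves attention because it determines which gene we silence. Choose the algorithm, such as PC or FGES, the infant score and the cutoffs here. Maximum F1 is one workable cutoff rule.

6. Assign experiments to the highest pairs that clear their own list's cutoff. Test each in both ages, since an apparently adult-specific edge may be weak and shared.

7. If the simulations look poor, profile more infant lines before ordering reagents. The smaller collection is usually the bottleneck.

A score is not the probability that a knockdown will succeed. This procedure is supported chiefly for sparse, roughly linear Gaussian networks, and its behavior under hidden confounding or differences in edge strength is unknown.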